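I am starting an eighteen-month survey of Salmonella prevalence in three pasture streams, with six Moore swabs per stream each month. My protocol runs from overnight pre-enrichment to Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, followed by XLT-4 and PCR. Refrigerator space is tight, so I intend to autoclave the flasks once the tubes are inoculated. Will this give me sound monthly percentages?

A positive in your workflow requires cells to grow in the flask, withstand a selective broth, and form colonies. Stream Salmonella sometimes manage the first step and fail in both broths, perhaps because life in water has injured them. You could lose one positive in ten or more, with losses bunched in certain months.

Before autoclaving anything, streak each flask onto its own XLT-4 plate. Doing this when you inoculate the tubes also avoids storage losses. If you cannot, refrigerate the flask until the broth plates are read, and streak it if both are negative.

Run RV and TT as planned. Hold all plates at 37°C, examine them at 24 and 48 hours, and purify up to three suspect colonies for PCR. Monthly prevalence is the number of swabs confirmed by any route divided by the number tested. Two negative broths leave a swab unresolved until its direct plate is read.

Keep these routes for all eighteen months and log each separately. This advice rests on one laboratory's experience, and your log will show the gain under your conditions.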